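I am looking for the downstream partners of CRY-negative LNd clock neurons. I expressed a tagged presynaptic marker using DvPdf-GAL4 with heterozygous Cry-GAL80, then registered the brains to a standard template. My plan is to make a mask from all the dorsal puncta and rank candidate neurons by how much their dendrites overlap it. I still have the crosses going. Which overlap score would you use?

The contents of the mask matter more than the score. Yours probably includes terminals of the PDF-positive s-LNvs, so their neighbours could rank as LNd partners.

Those cells have CRY, yet they escape one dose of Cry-GAL80 under this driver, probably because their GAL4 exceeds the available inhibitor. What you remove is the fifth s-LNv and the CRY-positive LNd. Repression varies with driver and cell type and cannot be read off a CRY map.

Stain your present genotype for PDF, alongside siblings without GAL80, and look for puncta along the PDF-positive dorsal tract. Next, introduce Pdf-GAL80, which represses DvPdf-GAL4 in these neurons. This is safer than erasing their signal digitally, because neighbouring fibres can intermingle. Verify that the tract has lost the marker. Use a membrane label with PER and CRY staining to confirm that the remaining arbors belong to CRY-negative LNds, whose retention is less firmly established.

Rebuild the mask from those brains and rank candidates by the fraction of puncta near their dendrites. Proximity will only nominate partners for testing.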